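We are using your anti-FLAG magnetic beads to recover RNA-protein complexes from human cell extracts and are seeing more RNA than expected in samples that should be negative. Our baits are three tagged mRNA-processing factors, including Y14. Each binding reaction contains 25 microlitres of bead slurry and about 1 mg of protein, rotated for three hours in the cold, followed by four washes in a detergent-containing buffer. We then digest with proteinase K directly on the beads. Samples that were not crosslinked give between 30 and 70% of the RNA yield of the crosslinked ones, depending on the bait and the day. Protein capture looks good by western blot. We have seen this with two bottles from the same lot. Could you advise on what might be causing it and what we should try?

The most likely explanation is that your uncrosslinked samples contain RNA that is really bound to the baits. Y14 is part of the exon junction complex, in which it and MAGOH lock eIF4A3 around RNA. Once assembled, this can survive even 1% Empigen BB without crosslinking, so uncrosslinked Y14 is not a valid negative. Your other baits may also hold RNA through ordinary washes, but need testing separately. Variation between baits fits this, and good protein capture makes faulty beads unlikely, although two bottles from one lot cannot exclude it.

The quickest test is to run untagged extract beside one bait, each with and without crosslinking, and split the beads between your usual washes and high-salt washes. Little RNA from untagged extract points to the first cause below, while a similar yield points to the second.

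1. Native complexes are surviving the washes. To favour crosslinked RNA, include two five-minute washes in 50 mM Tris pH 7.5, 1 M NaCl, 1 mM EDTA and 1% NP-40, then rinse in low salt. Y14 may still retain RNA, so surviving these washes does not prove crosslinking or direct contact. Check bait retention by western, and avoid reducing agents and appreciable SDS, which damage the antibody. If native complexes are what you want, use untagged extract as your negative, plus an intronless RNA for Y14.
2. RNA is sticking to the beads or tube, and proteinase K digestion releases it with everything else. Move the beads to a fresh tube at the last wash, elute twice for 30 minutes with 150 to 250 µg/ml 3xFLAG peptide, and digest the eluate. Clearing the extract at 16,000 g for 15 minutes and binding for just one hour should also help.
3. Crosslinking may be weak or variable, narrowing the difference. For UV, check the lamp output and try 150 to 400 mJ/cm² at 254 nm on uncovered, drained cells. Y14 itself crosslinks poorly with UV, so 0.1% formaldehyde for ten minutes may suit it better, though it may not need crosslinking at all.

If background persists, or you need strictly crosslinked RNA, partial RNase digestion followed by SDS-PAGE and nitrocellulose transfer, as in CLIP, selects for UV-crosslinked RNA. Should beads given only buffer also yield an RNA signal, please send us the lot number and your quantification method.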